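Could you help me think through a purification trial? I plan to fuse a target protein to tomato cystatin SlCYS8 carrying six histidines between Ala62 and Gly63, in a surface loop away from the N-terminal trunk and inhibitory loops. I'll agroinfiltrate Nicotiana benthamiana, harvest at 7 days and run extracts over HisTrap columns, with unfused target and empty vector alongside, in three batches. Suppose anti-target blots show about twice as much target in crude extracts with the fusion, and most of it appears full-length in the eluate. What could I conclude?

I picture the cystatin emerging from the ribosome with six extra histidines in its middle. If they disturbed its folding, it could aggregate or be degraded over the week in the leaf, taking the target with it. But a surface loop is a forgiving place for a short insertion, and this one avoids the inhibitory surfaces. Damage severe enough to spoil the trial should give less soluble protein or prominent fragments. Twice as much target, largely intact and able to bind nickel, argues against that. A subtler loss of inhibition remains possible, but it would not undo the yield or the purification.

I then follow the molecule through grinding, when it meets vacuolar proteases, and through the wait before loading. If the junction were cut, released target would still count on the crude blot but pass through the column, so the eluate would flatter the fusion's integrity. That would matter if a large share were cut. However, the crude blot separates fusion from free target by size, so substantial cleavage would be visible in data you already have. With cold, prompt handling, nothing described gives me particular reason to expect it. The unfused target also shows whether the target binds nickel by itself.

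I would conclude that the fusion roughly doubles extractable target at seven days, given matched loading and unsaturated blots, and that the internal histidine tag is accessible enough to purify mostly full-length fusion. That is a successful trial of a combined expression and purification partner. It does not establish that protease inhibition causes the gain, since better translation, folding or stability could also do so. If you want to claim that the tagged cystatin remains inhibitory, compare it with unmodified SlCYS8 in a papain assay.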